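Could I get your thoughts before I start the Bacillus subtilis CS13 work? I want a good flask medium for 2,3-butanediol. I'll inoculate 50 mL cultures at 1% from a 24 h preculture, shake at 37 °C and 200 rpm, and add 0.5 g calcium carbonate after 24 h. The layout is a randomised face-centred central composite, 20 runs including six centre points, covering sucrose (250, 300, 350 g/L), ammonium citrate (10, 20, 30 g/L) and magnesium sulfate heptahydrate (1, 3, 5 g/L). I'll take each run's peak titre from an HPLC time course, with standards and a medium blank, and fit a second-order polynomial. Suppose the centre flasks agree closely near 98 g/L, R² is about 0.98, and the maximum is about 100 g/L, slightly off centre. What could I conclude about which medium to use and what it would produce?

Let's start with the mass balance. Sucrose can give at most about 0.53 g of butanediol per gram, so 300 g/L allows roughly 158 g/L. Our 98 g/L is about 62% of that, which is plausible for a strong producer. Taking each flask's peak also means we aren't penalising high-sugar cultures simply for finishing later.

Now we can ask whether a quadratic through three levels could invent an optimum. The real surface might be lopsided, for example if osmotic stress sets in sharply above a certain sucrose concentration, and a high R² wouldn't exclude that. But let's mark where our maximum sits. It is close to the centre, where six flasks have directly measured about 98 g/L, and we are predicting only 2 g/L more. A modest error in shape could erase that gain or shift the best recipe a little. To make the recipe a poor one, though, the titre would have to fall steeply right beside our best-measured point, in the direction that the other flasks suggest is uphill. That is unlikely, and we can check the residuals and lack of fit with the data already collected.

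We should also consider how far the number travels. Butanediol production depends strongly on oxygen supply, so changing the flask, fill volume or shaking could move it by much more than 2%. Those are constant here, so the comparison between media holds.

So we could conclude that a medium near 300 g/L sucrose, 20 g/L ammonium citrate and 3 g/L magnesium sulfate heptahydrate is close to the best within these ranges. We would use the fitted optimum and expect about 98 to 100 g/L at peak under these flask conditions. The centre recipe is practically as good, and we would only claim the extra 2 g/L after running the two side by side.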